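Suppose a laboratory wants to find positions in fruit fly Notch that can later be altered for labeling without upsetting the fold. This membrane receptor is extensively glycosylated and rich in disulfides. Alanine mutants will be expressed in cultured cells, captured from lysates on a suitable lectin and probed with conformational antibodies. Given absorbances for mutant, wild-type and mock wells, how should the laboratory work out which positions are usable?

**Step 1. Describe the signal.** For one antibody in one assay format, write S = B + g(x). Here B is background, x is the antibody bound to the prepared protein, and g is the detection response. The value of x depends on how much protein is present and how well that preparation binds.

**Step 2. Remove background and scale.** Mock wells estimate B, so relative binding is

R = (S_mutant − S_mock)/(S_wild type − S_mock).

**Step 3. Make the ratio responsive.** Near saturation, different samples can give similar signals. Titrate each antibody against wild type into the linear range. Measure expression too, because scarce protein also lowers R.

**Step 4. Combine antibodies.** One low R may reflect a lost contact, whereas losses across the panel suggest a wider change. Flag possible global misfolding when every conformational antibody gives R < 0.5.

**Step 5. Identify what has not canceled.** R still compares mutant with wild type in one preparation. Nothing in the algebra makes it equal in another, so passing Step 4 does not prove tolerance. This matters most. In hepatitis C E1E2, also a glycosylated, disulfide-rich membrane protein, mutants can pass lectin ELISA and fail the same rule by flow cytometry. Whether saturation, epitope presentation or something else is responsible is unknown, and neither format is established as more accurate. For Notch, any gap must be measured.

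**Step 6. Measure it.** Select about ten ELISA-passing mutants, including buried and conserved positions. Split replicate transfections among usual ELISA, linear-range ELISA and flow on cells treated with 4% paraformaldehyde and then 0.1% saponin. Include wild-type, mock, misfolded and expression controls, and calculate R separately for each condition.

**Step 7. Decide.** Report every R with its format. When calls coincide, keep ELISA and spot-check the intended labeling sites. When only the diluted ELISA matches flow, use it. When disagreement survives dilution, retest the region in both formats, label discordant mutants format-dependent and accept those sites only after an independent stability or functional assay supports them.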